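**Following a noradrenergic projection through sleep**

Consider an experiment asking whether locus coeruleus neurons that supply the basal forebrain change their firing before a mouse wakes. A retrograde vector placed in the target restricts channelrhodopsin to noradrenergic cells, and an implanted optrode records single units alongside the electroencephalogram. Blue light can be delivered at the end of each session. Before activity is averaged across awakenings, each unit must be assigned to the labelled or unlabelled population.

A quick assignment based on tightly timed spikes after brief flashes would omit around a third to a half of light-excited neurons, leaving an average dominated by strong expressers. Placing late responders in an undecided category has the same effect.

Delay chiefly reflects photocurrent, I. Approximately, latency = −τ ln(1 − ΔV/(IR)), where τ is the membrane time constant, R the resistance and ΔV the distance to threshold. With values of 36 ms, 220 MΩ and 10 mV, reducing I from 300 to 60 pA stretches latency from 6 to 50 ms. Weak expression also increases jitter. Because activated noradrenergic cells apparently inhibit their untransduced neighbours, excitation that needs 0.1–1 s of light should still earn a tag.

Pilot the repeats, intervals and significance level, then hold them constant.

1. Collect two minutes of baseline, and search with light for silent cells. Expect broad spikes and, under anaesthesia, a burst and pause after contralateral hindpaw pinch.
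2. Present ten to twenty 1 s pulses of about 20 mW, separated by 15–20 s, or longer if firing has not recovered.
3. Assign a tag when counts rise consistently over the preceding second (paired permutation test, p < 0.01) and evoked waveforms match spontaneous ones.
4. Class unchanged or inhibited units as untagged where neighbouring responses confirm illumination. Some may nevertheless project to the target. Reserve "ambiguous" for bad isolation, erratic responses or uncertain light delivery.
5. Measure latency, jitter and spike probability using twenty pulses each of 5, 20, 100 and 200 ms, 3–5 s apart. These measurements never overturn a tag.

Verify that only dopamine β-hydroxylase-positive cells express opsin, and otherwise retain strict timing. Unresponsive neighbours argue against heating or general arousal, while opsin-free mice reveal light artefacts. The approach rests on sparse rat data, and laboratories report differing results, so check it in your own animals by collision testing.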